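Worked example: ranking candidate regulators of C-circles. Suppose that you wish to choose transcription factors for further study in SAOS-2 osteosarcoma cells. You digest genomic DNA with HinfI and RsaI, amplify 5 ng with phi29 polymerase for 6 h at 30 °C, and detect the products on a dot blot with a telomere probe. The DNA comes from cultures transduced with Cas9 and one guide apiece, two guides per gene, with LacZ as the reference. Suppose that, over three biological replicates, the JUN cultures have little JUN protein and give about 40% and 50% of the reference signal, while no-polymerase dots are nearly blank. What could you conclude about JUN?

I first wonder what the editing reagents do besides removing JUN. Either guide could cut elsewhere, but two different sequences would need separate off-target effects that both roughly halve C-circles. With JUN protein depleted in both cultures, that is much less likely than their shared target being responsible. The LacZ cultures match the vector, Cas9 and any selection, although their guide makes no genomic cut. Could cutting itself matter? Breaks at one locus are transient, SAOS-2 lacks the p53 response that usually amplifies their effects, and I would not expect them to halve a telomeric signal after the cultures recover. Guides against other candidates would also expose any general cutting effect.

Next I consider what the enzymes do to the DNA. HinfI and RsaI have no sites in canonical telomeric repeats, so they should spare the circles. Phi29 extends these self-primed templates, and the nearly blank no-polymerase dots show that the probe is detecting amplified product. Carried-over digestion buffer is common to all samples. Exhaustion of nucleotides or membrane capacity is unlikely with 5 ng, and would tend to shrink the difference rather than create it.

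I would conclude that losing JUN lowers C-circle abundance by about 50–60% in SAOS-2, making it a good candidate positive regulator to take forward. The result does not tell me whether JUN acts directly at telomeres or through its target genes and cell growth, nor whether telomere maintenance fails. Guide-resistant JUN rescue and telomeric DNA synthesis measurements would be sensible next steps.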